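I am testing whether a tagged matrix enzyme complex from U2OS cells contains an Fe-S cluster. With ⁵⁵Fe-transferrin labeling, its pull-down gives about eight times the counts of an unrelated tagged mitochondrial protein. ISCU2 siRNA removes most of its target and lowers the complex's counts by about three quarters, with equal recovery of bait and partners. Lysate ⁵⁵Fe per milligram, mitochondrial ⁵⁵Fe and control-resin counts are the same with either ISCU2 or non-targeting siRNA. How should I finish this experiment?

Keep the ISCU2 knockdown, and read the drop as evidence that your complex binds iron supplied by Fe-S assembly.

This test can mislead when depleted cells import extra iron and accumulate it in mitochondria. That iron probably aggregates and comes down with the resin, hiding cluster loss or even raising counts, and one then has to deplete the ligating subunits instead. Your lysate, mitochondrial and control-resin measurements are unchanged, so that cause is absent under your conditions.

Repeat the comparison in independent cultures with the same timing and washes. Divide each resin count by input protein, subtract the corresponding control-resin value, and report the knockdown signal as a fraction of the non-targeting signal. Show the ISCU2, bait and partner blots alongside it, because they establish that depletion worked and that you recovered the same amount of complex.

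Laboratories have had mixed experiences with iron carryover, so keep checking lysate and control resin in each repeat. You can conclude that the data support an Fe-S cluster, although identifying its type requires structural or spectroscopic work.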